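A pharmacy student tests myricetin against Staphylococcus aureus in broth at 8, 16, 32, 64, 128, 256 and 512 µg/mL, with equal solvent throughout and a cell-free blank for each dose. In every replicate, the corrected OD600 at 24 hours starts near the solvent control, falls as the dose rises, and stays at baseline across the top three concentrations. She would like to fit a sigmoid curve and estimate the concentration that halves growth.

Question 1: When would a sigmoid misrepresent a flavonol's activity?

Answer: It would mislead if growth returned at higher doses. Certain flavonols lose their effect at just two to four times the minimum inhibitory concentration (MIC). A forced curve conceals that window, and testing only a high dose can miss it altogether.

Question 2: Does that concern apply to her data?

Answer: It does not. She measured every doubling from 8 to 512 µg/mL, and growth fell and stayed down. Her readings already show the shape that a sigmoid assumes.

Question 3: How should she finish the analysis?

Answer: She should fit the curve as planned. At each dose, percent inhibition is 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. She fits those values against log concentration, inspects the residuals, and reports the 50% point with its uncertainty. The MIC is separately the lowest dose that consistently prevents growth. Flavonol findings vary among laboratories, so she should check the shape again if she changes strains.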